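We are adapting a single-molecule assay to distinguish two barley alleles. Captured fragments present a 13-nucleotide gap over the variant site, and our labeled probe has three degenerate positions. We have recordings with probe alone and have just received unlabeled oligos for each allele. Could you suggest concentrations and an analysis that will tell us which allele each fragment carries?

Start with 0.5 µM probe and 1.5 µM competitor, because each degenerate position dilutes the exact match fourfold. Use a quenched probe to control background and 15–20% formamide to keep binding transient.

Above all, let dwell time vary in your analysis. A matching oligo can abbreviate binding without a designed toehold, so a filter tuned to probe-only event lengths could discard real events.

Using known alleles, titrate the matching and single-mismatch oligos separately from zero through 1.5 µM. Refit mean dwell τ at each concentration C, and test 1/τ = 1/τ₀ + kC, with τ₀ measured at zero and k fitted. Track frequency separately, try shorter exposures, and finish without competitor to check that sites survive.

Choose the concentration with the clearest allele contrast. Assign each well-sampled fragment to the allele whose oligo leaves fewer localizations, a count that captures both rarer and briefer binding.

Support comes mainly from a shorter gap in crowded, magnesium-rich buffer, and labs disagree. If your barley controls show constant dwells, blocking alone is adequate.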